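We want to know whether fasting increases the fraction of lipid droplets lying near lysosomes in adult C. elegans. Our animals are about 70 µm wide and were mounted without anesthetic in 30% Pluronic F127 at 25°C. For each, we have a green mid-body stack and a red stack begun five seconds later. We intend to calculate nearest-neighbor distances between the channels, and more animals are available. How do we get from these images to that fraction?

Adult worms keep crawling in set F127, covering roughly 120 µm in five seconds. The separation measured between channels is therefore a vector sum:

Measured separation = true separation + movement between exposures.

When movement dwarfs the true separation, nearest neighbors are accidental. Shifting the images cannot reliably repair this, because worms also roll and bend. The movement must be reduced in new recordings.

That requires friction against glass in addition to the gel's resistance. Spacer beads of diameter b flatten a worm of diameter d by the fraction C = 1 − b/d. Here, 40 µm beads give C ≈ 0.43, which still permits about 25 µm per five seconds. Getting down to 1–2 µm takes C of about 0.5–0.6. Rearranging gives b = d(1 − C), or 28–35 µm, so choose 30 µm. Beads as small as 15 µm burst adults.

Dissolve F127 at 30% w/v in cold water, add uniform 30 µm polystyrene beads, and hold it at 4°C. Put about ten worms in 10 µL of buffer on a slide. Apply suspension around the drop and to a coverslip, then press the coverslip evenly, gel side down, displacing the buffer until it rests on one bead layer. Finish within two minutes, since gelation occurs near 12°C, and let it set at room temperature.

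Laboratories report mixed results, so measure the remaining movement by tracking landmarks in several animals at five-second intervals. Tens of microns suggests too wide a gap. Avoid the nose, which remains mobile.

Image for no more than ten minutes, a duration adults tolerate well. Lift the coverslip, dissolve the gel in buffer, pipette the worms onto a plate, and compare them with unmounted controls.

Finally, register the stacks using a landmark visible in both channels, and divide the number of droplets within your distance cutoff by the total. Organelles still shift a few microns, so finer cutoffs call for simultaneous channel acquisition.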